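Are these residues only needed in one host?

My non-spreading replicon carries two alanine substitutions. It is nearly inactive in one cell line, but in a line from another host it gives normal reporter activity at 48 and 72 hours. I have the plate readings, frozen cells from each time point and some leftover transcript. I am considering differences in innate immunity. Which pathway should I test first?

A reporter counts whichever genome replicates, including one that has reverted. Wildtype can overtake your mutant within those 72 hours, without spreading, so both hosts might need the residues.

Before testing pathways, sequence across the substitutions using DNase-treated RNA from your transcript and frozen permissive cells. At each altered base, divide the wildtype peak height by the sum of all peak heights. A rising share means your readings overstate mutant fitness. Contamination can mimic reversion, so repeat from a freshly verified clone. Tolerance requires stable sequence throughout and normal early kinetics.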